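A pharmacologist would naturally assume that a gene fully induced two hours into a block on protein synthesis needs no new protein. Yet I read that some transcripts are held back at first and then catch up, probably through stress signalling and lost repressors, and so get misclassified.

Zebrafish have a similar trap. A DNA replication label, given after a day of drug damage to sensory hair cells, can show no extra division although the cells grow back. Their precursors probably copied their DNA before the label came. In both cases, observation starts after the interesting event.

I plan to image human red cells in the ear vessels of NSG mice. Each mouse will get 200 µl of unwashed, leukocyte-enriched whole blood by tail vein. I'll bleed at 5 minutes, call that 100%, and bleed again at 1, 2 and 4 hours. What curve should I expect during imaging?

My first bleed also follows a stretch that nobody watches. Like the two-hour RNA sample or the delayed label, it inherits whatever has already happened. Human cells begin leaving the circulation before 5 minutes, probably lodging in tissues, so I'd be dividing by a depleted value. Any that came back would look like a gain. The reading can't tell me whether they do, since that depends on the product.

With this product, the 5-minute baseline lies in the trough. I should expect normalized red cells to climb above 100% over 2–4 hours, to an uncertain height. I won't sketch a dip and partial recovery, because the dip precedes my first point. I'll locate it with a pilot sampled densely from 1 minute, add about 20 µl of washed fluorescent mouse red cells to each dose, and calculate recovery as the human-to-tracer ratio in blood divided by the injected ratio.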